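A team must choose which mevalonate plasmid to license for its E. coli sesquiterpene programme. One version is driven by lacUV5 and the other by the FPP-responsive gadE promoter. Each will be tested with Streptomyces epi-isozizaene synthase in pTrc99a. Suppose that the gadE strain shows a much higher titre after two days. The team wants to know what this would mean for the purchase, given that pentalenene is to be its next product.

**1. Would the result establish gadE as the more productive pathway?**

It would establish that only for a trc synthase plasmid. The lacUV5 pathway makes roughly three times more epi-isozizaene when paired with a T7 package, whereas gadE is less sensitive to the synthase plasmid. Using pTrc99a throughout looks fair but undersells lacUV5.

**2. Which comparison should inform the purchase?**

The team should set gadE with trc against the complete lacUV5/T7 package, meaning the synthase in pBbE7a, the pathway on a p15A plasmid and a T7 polymerase host such as DH1(DE3). A lacUV5/trc control in that same host shows how much the package adds. All three should be grown together and sampled at 48 and 72 hours. For epi-isozizaene, expect gadE/trc and lacUV5/T7 to be comparable by 48 hours.

**3. Does the next product change the decision?**

Yes, because lacUV5/T7 still gives the most pentalenene. For epi-isozizaene alone, gadE with trc is a reasonable choice. If pentalenene titre is the priority, the team should confirm the ranking with that synthase and plan on lacUV5 with the T7 package.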